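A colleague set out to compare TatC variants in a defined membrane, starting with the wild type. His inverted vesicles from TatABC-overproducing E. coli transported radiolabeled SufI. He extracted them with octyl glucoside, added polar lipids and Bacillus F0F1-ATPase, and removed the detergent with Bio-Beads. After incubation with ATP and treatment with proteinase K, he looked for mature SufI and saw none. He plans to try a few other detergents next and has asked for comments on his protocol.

Keep the octyl glucoside, and fuse purified E. coli MPIase into the proteoliposomes. This glycolipid appears to recruit precursors before TatC inspects them. It carries over poorly even from active membranes, probably because of its hydrophilic glycan, and commercial lipids will not make up the shortfall.

1. Obtain the MPIase first. Leave cdsA under native control in the source strain, so that MPIase can rise with TatABC.
2. Sonicate 13 mg of polar lipids at 20 mg/mL in 50 mM HEPES-KOH, pH 7.5, with 1 mM dithiothreitol. Dissolve them in 5% octyl glucoside for 15 minutes on ice.
3. Stir with 200 mg of Bio-Beads SM-2 for 30 minutes at 4°C. Add 1 µM F0F1 and titrate in the extract.
4. Mix for at least three hours at 4°C, remove the beads, and spin for one hour at 170,000 × g.
5. Make donor liposomes with MPIase and dioleoylglycerol, each at 25% of phospholipid. Dioleoylglycerol steadies the proton motive force and blocks spontaneous insertion, but is insufficient alone.
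6. Combine four parts proteoliposomes with one part donor, by phospholipid, to reach 5% of each. Freeze, thaw and sonicate three times, and extrude through 0.4 µm pores.
7. Incubate with SufI, 1 mM ATP, 1 mM MgSO4 and an ATP-regenerating system for 45 minutes at 37°C. Digest with 0.5 mg/mL proteinase K for 20 minutes at 25°C, and precipitate with trichloroacetic acid.

Change the scoring too. Leader peptidase is probably diluted during reconstitution, so transported SufI may remain full length. Divide all protected SufI by input, correcting for loading.

Expect modest activity, roughly that of inverted vesicles. The evidence comes from a single laboratory and the dose is not an established optimum, so run a dioleoylglycerol-only fusion alongside. Protection should disappear without TatABC or F0F1, with a protonophore, with detergent during digestion, and with twin-lysine SufI. That mutant still binds these membranes, so pelleting cannot substitute for digestion.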